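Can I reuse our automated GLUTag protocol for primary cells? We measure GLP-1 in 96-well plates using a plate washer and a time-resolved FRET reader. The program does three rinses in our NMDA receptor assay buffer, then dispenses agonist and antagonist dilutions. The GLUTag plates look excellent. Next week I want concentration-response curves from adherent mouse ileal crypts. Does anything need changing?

Put 1.2 mM Mg²⁺ in both the washer bottle and the compound diluent. NMDA assay buffers often omit it to relieve channel block. GLUTag cells cope, but established crypts can detach rapidly despite the calcium, probably because their integrins need Mg²⁺. Your washer would then aspirate them. This comes from one laboratory's unquantified experience, so validate the following on your plates.

1. Prime the lines with saline containing, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. Include 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Run the entire program on a spare plate, with stimulation columns at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Count crypts at identical positions before and after. Take the lowest concentration matching 1.2 mM for retention, LDH leakage, basal release and forskolin/IBMX response.

3. Estimate the unblocked fraction with the neuronal approximation 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At −60 mV it is about 7% at 1.2 mM and 22% at 0.3 mM, so flat curves cannot exclude receptors.

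4. If every reduction fails, try modest KCl depolarization with KCl-matched controls, since it triggers release itself. Or keep Mg²⁺-free work in GLUTag cells after verifying subunit and hormone expression. They suit GLP-1 but model PYY poorly.

5. Dispense antagonists both alone and with agonist plus glycine. Blockade may raise release, and the effect can depend on glycine, so try 10 and 300 µM. GluN1 knockdown checks specificity.

6. Image every plate and spin the supernatants before reading. Percentage secretion is 100 × supernatant / (supernatant + lysate), using hormone amounts, so crypts lost during stimulation can create false hits. Distrust any rise accompanied by fewer crypts or less total hormone.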